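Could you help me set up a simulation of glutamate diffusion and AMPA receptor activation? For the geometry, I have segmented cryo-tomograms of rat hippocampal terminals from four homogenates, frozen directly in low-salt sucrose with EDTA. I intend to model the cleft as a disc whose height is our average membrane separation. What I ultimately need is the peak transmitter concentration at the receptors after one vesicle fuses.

Junctions like yours form when homogenization tears a synapse from its dendrite, leaving either a resealed postsynaptic sac or an open scrap of membrane. Sacs tend to keep nearly intact spacing, just over 30 nm, whereas scraps can sit about 30% farther away while their densities look healthy. Once glutamate has spread across the gap, its concentration scales inversely with height, so that error would lower it by nearly a quarter.

1. Inspect each postsynaptic segmentation against the raw volume and tag it as sealed, open or unclear.
2. Calculate a height for each category in each homogenate. Avoid the grand average, which is approximately 32 + 8f nm for an open fraction f.
3. See whether open junctions are consistently wider, since this behavior is only thinly documented.
4. Verify the sealed height against intact synapses, and build the disc from it if they agree.
5. Use the distance between facing surfaces, subtracting 4–5 nm if you segmented bilayer centers.
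6. Simulate release across the range of sealed heights to see how much peak concentration varies.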